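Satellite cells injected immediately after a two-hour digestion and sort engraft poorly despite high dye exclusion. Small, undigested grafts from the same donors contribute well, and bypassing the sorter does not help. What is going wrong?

The digestion is the likeliest culprit, since the donors are good and skipping the sorter changes nothing. Dye exclusion only shows intact membranes, and cells can pass it while losing their ability to engraft.

- Warm enzyme switches on the stress kinases p38 and JNK, promoting early activation and death, and can strip receptors needed for adhesion. Try about 40 minutes, collecting released cells into cold medium halfway and washing promptly. Even short digests trigger both kinases, so include 10 µM SB202190 (p38) and 2.5 µM SP600125 (JNK) from mincing through sorting, with one-tenth strength at harvest and in washes.
- Isolated cells lose the fibre and matrix that protect them in an intact graft. Delivering them in laminin or a soft hydrogel may restore some support.
- Suspensions also leak out and stick to plastic. Use coated tubes, inject about 10 µL slowly, and count a mock injection.

To separate these, split one donor's muscle into a long digest and short digests with inhibitors or DMSO, as the inhibitors' benefit needs confirming, especially outside mice. Then inject equal satellite cell numbers, with and without matrix, into identically injured hosts. Keep intact grafts as the positive control. Rescue by the short digest or inhibitors implicates digestion stress, while rescue by matrix suggests lost support or poor retention. Checking donor signal at day one and week four distinguishes early loss from failed expansion.

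If none of this helps, transplant single fibres isolated with collagenase alone, which keeps the cells in their niche. Avoid a recovery culture on plastic, as this usually reduces engraftment further.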